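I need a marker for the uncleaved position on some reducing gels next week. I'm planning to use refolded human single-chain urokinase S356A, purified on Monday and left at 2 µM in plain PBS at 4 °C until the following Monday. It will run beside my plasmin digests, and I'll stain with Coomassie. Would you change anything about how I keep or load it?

Your storage plan is fine. Refrigeration without inhibitor causes trouble when the protein has a working catalytic site and you want to measure its very low intrinsic activity. Refolded wild-type human urokinase activates itself, gaining about tenfold in activity over a month at 4 °C, and even the plasmin-resistant K158E mutant gives slightly higher readings. For those measurements, one would store with 10 mM benzamidine, remove it by size exclusion right before assaying, and regard the signal as an upper limit.

Your protein is S356A, which lacks the catalytic serine and cannot cleave itself. It stays visibly intact on a gel for ten days at 4 °C. Your seven days fall within that period, and a visibly intact band is all that a marker has to provide.

Leave the tube in PBS in the refrigerator. On the day, heat a portion in reducing sample buffer, load an amount similar to that in your digest lanes, and use its band to mark the single-chain position.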